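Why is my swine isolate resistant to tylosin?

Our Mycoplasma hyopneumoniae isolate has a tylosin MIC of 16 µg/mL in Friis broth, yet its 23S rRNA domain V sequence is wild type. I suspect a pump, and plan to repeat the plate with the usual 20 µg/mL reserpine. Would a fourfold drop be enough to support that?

Not at that dose. It hinders this species' growth, which delays yellowing and can imitate restored susceptibility. Use 5 µg/mL, which can spare growth while cutting some macrolide MICs several hundredfold.

That recommendation rests on a few related strains, so check yours. Without tylosin, reserpine and solvent-only cultures should turn together and give overlapping daily colony counts for four days. If they do not, reduce the dose further. Once they match, a reproducible drop of fourfold or more does point to efflux, although an unchanged MIC cannot rule it out.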